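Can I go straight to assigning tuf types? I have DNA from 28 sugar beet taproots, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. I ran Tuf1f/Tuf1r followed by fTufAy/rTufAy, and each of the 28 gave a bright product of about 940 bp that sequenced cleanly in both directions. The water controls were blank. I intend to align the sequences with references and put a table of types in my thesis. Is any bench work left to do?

**Best answer:** No, you can go ahead with the alignment.

Extra bench work is needed when stamp-positive beets give faint or missing tuf bands, which can affect almost half of a collection. Those extracts should be amplified with fusAF1/tufBR1 and then fusAF2/tufBR1. People who type by HpaII digestion also need a separate TaiI digest, or they may count tuf-d as tuf-b.

You have a clean tuf sequence for every infected root. There are no missing samples for other primers to recover, and the sequences already contain everything that either enzyme could tell you.

Assemble each pair of reads and align the consensus sequences with tuf-a, tuf-b1, tuf-b2 and tuf-d references over the fTufAy/rTufAy region. Assign types from the positions that distinguish the references, checking those bases in the chromatograms. If you also have stamp genotypes, take another look at any tuf-d paired with something other than STOL, its known partner. Then make your table and state that the standard primers typed all 28 roots.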